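Dear student,

Whenever several things add to one measurement, naming it after just one makes that one look too large. Physiologists estimate maximum glycolysis from the acid released by drug-treated cells, yet cells without sugar still give a reading. It probably reflects a measurement bias or some other acid, and counting it overstates their capacity.

Chemists grafting polymer onto dissolved cellulose have a similar difficulty. Free crosslinked particles get caught in the cellulose when it is precipitated, and their infrared absorption passes for grafted material. The cure is to spin and filter them out beforehand.

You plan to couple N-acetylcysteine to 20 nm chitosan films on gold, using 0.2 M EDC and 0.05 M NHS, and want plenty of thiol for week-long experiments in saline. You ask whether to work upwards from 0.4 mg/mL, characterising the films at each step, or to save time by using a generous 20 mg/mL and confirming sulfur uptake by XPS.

That confirmation would be another mixed total. Thiol attached to the gold would pass for grafting, as the free particles do, and the shortcut would look like a triumph. Unlike the chemists, you couldn't clean up the sample and carry on, because excess thiol appears to take the chitosan's place on the metal. Abundant sulfur may mean that much of your coating has gone.

Work upwards, and let the condition of the film set your ceiling. Keep the final pH near 6.5, and stop when thickness drops below a buffer-only control and the gold signal grows. Don't wait for thiolate at 162 eV, which becomes detectable only at higher concentrations. Below that ceiling, take the lowest concentration giving a plateau in 164 eV sulfur, then check that film and thiol both survive a week in phosphate-buffered saline at 37 °C.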